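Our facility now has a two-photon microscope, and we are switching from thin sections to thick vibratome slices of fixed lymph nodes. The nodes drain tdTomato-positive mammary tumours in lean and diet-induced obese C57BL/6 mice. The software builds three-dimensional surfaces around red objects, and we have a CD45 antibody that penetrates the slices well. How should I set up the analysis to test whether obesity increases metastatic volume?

Most people would sum the red, CD45-negative volumes, but that includes follicular dendritic cells. These CD45-negative stromal cells gather tumour-derived tdTomato in immunocompetent mice, metastasis or not, and your software could render their networks as large deposits.

Add CD21/35 and IgD, checking that both penetrate. Use IgD to delineate follicles, then delete branching red signal that coincides with bright CD21/35. Measure only intact, nucleated cells full of reporter, verified in individual optical planes. Harvest both diet groups at the same primary size, because obesity may also alter tumour growth.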